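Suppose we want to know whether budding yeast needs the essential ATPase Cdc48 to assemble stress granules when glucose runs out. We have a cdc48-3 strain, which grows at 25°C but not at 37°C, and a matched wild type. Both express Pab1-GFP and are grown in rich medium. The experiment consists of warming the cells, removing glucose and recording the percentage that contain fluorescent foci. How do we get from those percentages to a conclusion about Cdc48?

Limit the hold at 37°C to about 10 minutes, using prewarmed medium. The reason follows from what produces the counts.

Some cells have foci even when fed, so define induction as I = percentage with foci when starved − percentage with foci when fed.

Warming then acts in two ways. It disables the mutant protein, and it can weaken any cell's ability to form granules. As a simple model, let h be the fraction of induction that survives heating alone, and m the fraction that survives inactivation of Cdc48:

Wild type: I(shifted) = I(unshifted) × h

Mutant: I(shifted) = I(unshifted) × h × m

We want m. An hour at 37°C seems the safest way to inactivate the protein, but it can make h small. The mutant then looks defective even if m is 1. Comparing with heated wild type helps little, because both values may be too low to distinguish. Nor does an absence of foci in heated, fed cells tell us h. We must keep h near 1, which leads to this procedure.

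1. Measure h by taking wild type through the whole assay with holds of 0, 10, 20, 30 and 60 minutes. Reject holds that appreciably lower it. Evidence on timing is too thin to skip this.
2. Split mid-log 25°C cultures of both strains. Leave half unshifted, and resuspend half in 37°C glucose medium for 10 minutes.
3. Wash each into temperature-matched medium with or without glucose, wait 10 minutes and image at once.
4. Count at least 100 cells per sample blind, in three biological replicates. Test the genotype-by-temperature interaction to see whether the mutant loses substantially more induction than wild type.

A low h calls for less heat. Extra starvation lets granules begin dissolving and slow assemblers catch up. Finally, m near 1 could mean incomplete inactivation, so try an hour at 33°C and verify loss of activity before calling Cdc48 dispensable.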